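**Testing lesions for incision**

A Pseudomonas mutant that indole fails to protect from an antibiotic seems to have lost an essential defence gene. Often enough to matter, it just needs a different indole dose from its parent, possibly because the balance between defence and stress has moved.

Similarly, a drug formulated in HPMCAS-HF polymer can pass a release test at pH 5.8 and fail at 5.0, where the polymer hardly dissolves and the drug probably crystallizes. In neither case does one point reveal the working range.

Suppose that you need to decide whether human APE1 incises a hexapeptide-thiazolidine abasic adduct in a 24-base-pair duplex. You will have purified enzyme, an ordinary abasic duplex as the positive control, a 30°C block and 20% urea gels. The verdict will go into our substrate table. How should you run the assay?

The control differs chemically from the sample, and conditions that suit a reference can conceal a variant's response. Treat the ordinary site as the parent strain and the buffer as the dose or test pH. Standard buffer alone could give a working control and a false entry of "resistant".

Even micromolar APE1 barely cuts short peptide-thiazolidines there. They require low magnesium and favour lower pH, for unknown reasons.

1. Prepare two HEPES buffers: pH 7.5 with 10 mM MgCl2, and pH 6.8 with 0.1 mM. Allow for EDTA carryover.
2. Titrate APE1 from 0.1 to 600 nM in each, with enzyme-free controls. A shorter adduct's incision saturates near 20 nM in low magnesium, but yours may differ.
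3. Follow the adduct band for 40 minutes, and longer before recording resistance.
4. Repeat with a 3′ label, and score incision only if the slower, peptide-bearing fragment appears.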